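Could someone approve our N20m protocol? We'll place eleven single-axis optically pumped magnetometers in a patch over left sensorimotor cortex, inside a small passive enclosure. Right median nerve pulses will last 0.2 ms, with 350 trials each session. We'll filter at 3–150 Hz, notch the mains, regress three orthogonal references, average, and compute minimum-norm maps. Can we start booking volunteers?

Best answer: Your brief pulse ends long before the 20 ms response, but filtering can spread its artefact, so check that the two stay separate.

I'd look at going straight from one partial cleanup to the final estimate. That seems safe because it discards so little signal. However, losing half of what you want is a good bargain if you shed nine tenths of what obscures it.

In your enclosure, substantial interference can remain after regression, much of it uniform across the patch. Keeping it could cost over half your best source signal-to-noise ratio (SNR) and leave the maximum too far back.

Add first-order homogeneous field correction after regression, and don't abandon it when your sensor peaks drop to about half height. It removes some brain field, but amplitude alone can't tell you whether it helped. Exclude bad channels beforehand, since it spreads their noise, apply the same projection to the lead field, and reduce the rank by three.

Run both versions on the same trials. Calculate SNR as the absolute difference between a 3 ms peak mean and the baseline mean (−200 to −100 ms), divided by the baseline standard deviation. Keep the correction if that improves across volunteers, with the maximum near the central sulcus.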